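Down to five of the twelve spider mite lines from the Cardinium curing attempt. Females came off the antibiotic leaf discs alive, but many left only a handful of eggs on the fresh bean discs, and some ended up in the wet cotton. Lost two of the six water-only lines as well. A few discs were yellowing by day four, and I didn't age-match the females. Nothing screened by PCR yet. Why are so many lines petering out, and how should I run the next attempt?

Poor discs and females of mixed age are my main suspects, since you also lost water-only lines. Mites lay little on yellowing leaves and wander into the cotton, while old females have few eggs left. Antibiotic stress probably adds to this, but seven losses from twelve against two from six can't establish that.

Move the survivors onto fresh leaves without antibiotic and expand them before screening, as you may already have a cured line.

Next time, collect a 24-hour egg cohort and use females one to three days into adulthood. Add males before the final moult, because unmated females produce only sons. Cut 3 cm discs from young, fully expanded bean leaves, lay them underside up on wet but unflooded cotton, and replace them every three days at about 25°C. A wet tissue border helps reduce drowning.

Start around 30 treated lines, split between your current dose and half of it, with 15 controls, and count eggs and drownings for five days. If controls struggle too, fix the plants. If only treated lines do, use the lower dose over successive generations, or treat groups of 20 to 30 and isolate daughters afterwards.

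Screen mothers by PCR after they have laid, including a mite gene and an infected control. Retest descendants for two or three untreated generations, since suppressed Cardinium can rebound.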